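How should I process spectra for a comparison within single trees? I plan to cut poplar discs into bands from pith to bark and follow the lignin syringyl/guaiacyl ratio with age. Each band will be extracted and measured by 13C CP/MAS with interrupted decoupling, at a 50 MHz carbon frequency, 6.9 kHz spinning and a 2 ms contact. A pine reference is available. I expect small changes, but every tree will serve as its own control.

Use one fixed peak model for all the bands. In extracted poplar at your settings, subtracting a pine reference roughly halves S/G relative to HSQC and compresses the differences between samples. Sampling within a trunk doesn't escape that, since neighboring bands are just the sort of close samples that subtraction cannot rank.

Choose a representative band and assign syringyl to 153 ppm and guaiacyl to 148.5 and 146.5 ppm. Start with 90% Gaussian, 10% Lorentzian lines, include other signals that intrude on the window, and refine with the centers held within 0.1 ppm. Then lock everything except amplitude and fit each radial series. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)]. Expect any bands with very low ratios to read high.

The outcome varies from lab to lab, so begin by putting a few low, intermediate and high bands through both subtraction and fitting. Should they agree, continue with either. Should they diverge, obtain HSQC on those bands and build the profiles with whichever lies nearer, presenting them only as method-specific trends if both lie far off.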